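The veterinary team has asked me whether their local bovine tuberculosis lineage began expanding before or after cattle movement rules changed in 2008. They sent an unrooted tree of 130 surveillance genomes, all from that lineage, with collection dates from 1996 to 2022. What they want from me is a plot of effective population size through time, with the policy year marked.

The tempting route is to let TreeTime reroot and date the tree, then draw a skyline. But my curve will be calculated from branching times, and those depend on the root. Root-to-tip regression disregards relatedness among isolates, so it can root wrongly despite an impressive R². The distorted intervals could then look like demographic change, and I can't predict which way the expansion would move.

I'll therefore settle the root within the dating itself. After putting branch lengths into substitutions, I'll run BactDating as `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater, with root search on, can give me a second placement to compare.

Before plotting, I want DiagnoDating's predictive check, which compares real and simulated branch lengths on mean, variance, maximum and internal share, with false discovery rate adjustment. A failure would send me to extreme branches, rate variation, population structure or weak temporal signal, which is plausible in this slowly evolving organism.

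Only then will I estimate population size, repeating it across posterior trees. If the onset straddles 2008, I'll say the order is unresolved.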